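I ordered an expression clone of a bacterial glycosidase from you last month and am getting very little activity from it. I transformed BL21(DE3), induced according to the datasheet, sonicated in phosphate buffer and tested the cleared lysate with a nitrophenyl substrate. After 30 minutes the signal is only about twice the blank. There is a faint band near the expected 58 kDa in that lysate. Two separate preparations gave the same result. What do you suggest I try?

My best bet is that most of the enzyme is in inclusion bodies and is being discarded with the pellet. Run equivalent amounts of uninduced cells, whole induced cells, cleared lysate and resuspended pellet on one gel. A strong 58 kDa band mainly in the pellet points to insolubility. If most host proteins are there too, the sonication was incomplete.

For insoluble protein, grow to an OD600 of about 0.6, cool to 18 °C and induce overnight with 0.1 mM IPTG, since slower synthesis helps folding. I would start that culture alongside the gel. Sonicate in short bursts on ice, because heating can inactivate the enzyme. If it stays insoluble, try GroEL/GroES coexpression or an MBP fusion before attempting refolding.

If the band is faint even in whole cells, expression is the problem, and the band may just be a host protein. Use a fresh transformant, add 0.5% glucose to the starter to limit leaky expression, and blot for the tag if there is one. Rosetta(DE3) is worth trying if the gene has many rare codons.

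The assay could also be hiding activity. Nitrophenol has little colour at acidic pH, so stop the reaction with two volumes of 1 M sodium carbonate before reading at 405 nm. You can check this today with leftover lysate. Confirm that the substrate has the right sugar and alpha or beta linkage, then try pH 5 to 8 with 1 to 2 mM substrate at a temperature suited to the source organism. If the enzyme family needs calcium, add 1 mM and use MES or HEPES, since phosphate precipitates it.

Include an empty vector lysate as your negative control. BL21(DE3) has its own glycosidases, including IPTG-inducible beta-galactosidase, so twice the blank could be entirely background. If you see neither an induced band nor activity above that control, sequence the plasmid and send us the result with your gel image and order number.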